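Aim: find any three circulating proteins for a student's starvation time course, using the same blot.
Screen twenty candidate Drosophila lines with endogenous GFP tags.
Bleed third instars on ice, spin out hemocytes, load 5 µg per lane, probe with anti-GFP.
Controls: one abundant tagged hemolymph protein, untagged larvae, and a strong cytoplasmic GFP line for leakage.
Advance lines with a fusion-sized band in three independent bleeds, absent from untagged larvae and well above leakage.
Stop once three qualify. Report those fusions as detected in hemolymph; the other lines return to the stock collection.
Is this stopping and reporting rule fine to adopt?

Twenty tagged lines will not be equally easy to detect. The proteins differ in abundance and transfer efficiency, GFP may disrupt secretion of some, and others may be lost with the hemocytes or in a clot. A blank lane at 5 µg could therefore hide a real circulating protein. That would matter if the screen were estimating how many candidates circulate, but the student needs any three, and the remaining lines go back to the collection without being called negative. Favoring strong, easily blotted proteins is useful here, because the time course relies on the same blot.

Bleeds also differ. One may contain more torn fat body or ruptured hemocytes than another, and spinning will not remove protein already released. The strong cytoplasmic GFP line shows how much signal such damage can produce. It cannot mimic every tissue and compartment exactly, but a candidate must stand well above it in three independent bleeds, which makes accidental spillage an unlikely explanation. Nor is every anti-GFP band treated as the intended protein. Untagged larvae exclude cross-reacting native proteins, the size requirement excludes free GFP, and the abundant positive control reveals a failed collection or blot.

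A fusion might behave differently from its untagged counterpart, and fed larvae may differ from starved ones. The proposed wording handles the first point by reporting only that the fusions were detected in hemolymph, with no claim about native secretion or function. The second is what the time course will investigate. Stopping early could miss a protein with a more dramatic starvation response, but finding the most responsive protein is not the aim. Each line also qualifies against its controls, so testing the remaining lines would add little to the evidence for the first three.

The differences among lines mostly affect which usable proteins turn up first, and the differences among bleeds are covered by the controls and replication. Adopt the rule as written and stop when three qualify.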